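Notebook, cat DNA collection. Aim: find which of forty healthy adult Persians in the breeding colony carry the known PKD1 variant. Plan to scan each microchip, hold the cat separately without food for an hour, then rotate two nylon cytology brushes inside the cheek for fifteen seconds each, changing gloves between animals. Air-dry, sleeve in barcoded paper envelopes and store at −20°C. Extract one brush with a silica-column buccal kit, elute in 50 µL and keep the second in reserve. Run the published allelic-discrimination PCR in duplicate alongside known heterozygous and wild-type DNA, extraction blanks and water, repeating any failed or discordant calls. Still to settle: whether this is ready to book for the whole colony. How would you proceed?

The main way a cheek sample could mislead is by carrying another cat's DNA. Colony cats groom each other and share bowls, so some transfer is possible. An hour apart without food, followed by firm brushing, should leave the cat's own epithelial cells greatly outnumbering anything foreign. These are adults, so maternal cells from suckling are not a concern, and microchip scanning, barcodes and fresh gloves cover the likely handling errors.

DNA could next be lost in storage or extraction. Damp brushes encourage microbial growth, but air-drying, paper envelopes and freezing address that. Some cells will stay in the bristles and some DNA on the column, but neither loss should favour one allele. Oral bacteria add to total DNA without being likely to amplify in a specific feline assay, and silica purification should remove most inhibitors.

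Very low input could make one allele drop out and turn a heterozygote into an apparent wild type. Two fifteen-second brushings should normally provide ample template even when only one is extracted. Duplicate reactions, repeats of failed or discordant calls, and the reserve brush give you a sensible route for weak samples. A polymorphism under a primer could cause consistent dropout, but that is a remote concern for an established assay in the breed where this variant is best known.

Your controls also match the expected genotypes. Homozygosity for this variant is thought to be lethal before birth, so the lack of a homozygous mutant control is no gap. Healthy appearance does not exclude carrying it, and a negative result does not exclude other causes of renal cysts, but your aim is confined to the known variant.

I would book the whole colony and go ahead as planned. I am confident that the remaining risk of miscalling a cat is low, and that most technical failures would show up as repeatable tests rather than wrong genotypes.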